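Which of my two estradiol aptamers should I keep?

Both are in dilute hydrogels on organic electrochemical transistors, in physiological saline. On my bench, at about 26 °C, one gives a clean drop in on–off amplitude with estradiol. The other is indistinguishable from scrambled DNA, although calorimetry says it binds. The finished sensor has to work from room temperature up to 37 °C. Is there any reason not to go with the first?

Yes, the ranking may change with temperature. Neutral ligands evidently signal by refolding the DNA and changing its capacitance. Temperature shifts the starting fold, so the response can vanish or reverse while binding continues.

Titrate both, in triplicate with scrambled controls, at controlled gel temperatures of 21, 25, 35 and 37 °C. Subtract each temperature's stable blank amplitude, keep the sign, and add temperatures around any null or flip. Choose whichever stays strong with one sign, or thermostat away from the null. Evidence beyond cortisol is thin, so yours may never flip.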